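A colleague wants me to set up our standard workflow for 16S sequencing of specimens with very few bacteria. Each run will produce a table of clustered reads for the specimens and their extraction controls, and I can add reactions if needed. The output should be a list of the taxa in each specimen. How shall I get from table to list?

Simple control subtraction won't do. Minor contaminants turn up so irregularly that even several controls miss many of them. I'd rather judge each taxon against a contaminant in its own tube.

That takes a dependable one, so I'll first share a blank extract across five PCRs and see whether the same contaminant dominates throughout. If so, I'll clear away clusters below 50 reads and pool the names of each control's top five. In each specimen, the highest count among those names is C.

Taxa exceeding C are accepted. Those at 20–100% of C are likely, provided they're in no blank. Anything lower goes, including, unavoidably, some real rare organisms. A true resident that doubles as a dominant contaminant stays unresolved.

Since 20% may not transfer to our reagents, I'll find where sporadic taxa surge in our blanks, relative to the leading contaminant, and try that cutoff on a diluted, staggered mock with every new lot.

Whenever there's no usable C, I'll measure load. Well-loaded specimens keep their taxa. Sparse ones get replicate PCRs, and I'll list only consistent findings that the controls can't explain.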